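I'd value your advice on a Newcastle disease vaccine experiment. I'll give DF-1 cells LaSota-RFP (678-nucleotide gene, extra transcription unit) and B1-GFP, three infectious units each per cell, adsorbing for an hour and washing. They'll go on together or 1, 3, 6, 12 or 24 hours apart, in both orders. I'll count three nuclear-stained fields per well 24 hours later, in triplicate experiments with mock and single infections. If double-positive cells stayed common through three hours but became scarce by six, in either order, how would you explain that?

At three infectious units per cell, each virus should reach about 95% of cells, giving roughly 90% double positives if they act independently. A collapse by six hours therefore suggests that the first infection changes the cell.

I would first consider whether the second reporter simply has too little time to appear. Provided your 24 hours run from the second inoculation, it gets the same time at every interval. Even counting from the first would leave 18 hours at the six-hour interval, normally enough for detection. A weaker RFP virus is also a poor explanation, because the effect occurs in both orders and your single infections check each reporter.

Interferon deserves more thought, since DF-1 cells can respond to it. However, it would need to be induced, secreted and acting strongly enough to block most second infections within about six hours, despite the viral V protein. It could contribute, but is more persuasive at 12 or 24 hours.

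I would read your result as superinfection exclusion, established between about three and six hours and working reciprocally between these strains. The likeliest mechanism is that newly made haemagglutinin-neuraminidase reaches the cell surface and removes or occupies the sialic acid receptors that the second virus needs. Earlier arrivals enter before enough has accumulated. You should see healthy monolayers dominated by the first virus's colour. The counts alone would not locate the block, but reduced binding of the second virus at 4 °C, together with loss of sialic acid lectin staining, would support receptor interference.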